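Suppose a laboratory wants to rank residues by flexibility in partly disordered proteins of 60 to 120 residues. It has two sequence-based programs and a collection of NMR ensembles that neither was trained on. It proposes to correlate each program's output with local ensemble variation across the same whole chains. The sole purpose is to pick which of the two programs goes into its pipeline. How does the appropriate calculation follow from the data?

An NMR ensemble is a set of models compatible with the experimental restraints, and the quantity to be ranked is how much those models differ at each residue.

Step 1 is to make that quantity local. With a single whole-chain fit, a hinge can make a rigid segment appear highly variable. Superpose each sliding 10-residue window separately, calculate per-residue RMSD, and average over the windows covering each residue.

Step 2 is to remove the units. The programs use different scales, and only their ordering of residues matters. For protein i, calculate the Spearman correlation of each program with the RMSD profile, and call these A(i) and B(i).

Step 3 is to pair the scores. Proteins differ in difficulty, and neighbouring residues are not independent, so each protein supplies one observation:

D(i) = A(i) − B(i).

Step 4 is to ask whether a further reference is needed. It is needed when a correlation is offered as an advance in flexibility prediction, because several established disorder and B-factor tools do not significantly surpass the predicted ordering coil > strand > helix on such proteins. This laboratory, however, is only choosing between two programs on the same chains. If that ordering scores R(i), the difference between their gains over it is

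[A(i) − R(i)] − [B(i) − R(i)] = A(i) − B(i) = D(i).

The reference cancels exactly in every protein. Whatever its value, it cannot alter the choice, and plain correlations are sufficient.

Step 5 is to summarize. Take the median of D, obtain its confidence interval by resampling proteins, and apply a Wilcoxon signed-rank test to the differences.

Install the first program if D is clearly positive and the second if it is clearly negative. Add proteins if the interval is too wide to decide, and choose the more convenient program if it sits tightly around zero.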